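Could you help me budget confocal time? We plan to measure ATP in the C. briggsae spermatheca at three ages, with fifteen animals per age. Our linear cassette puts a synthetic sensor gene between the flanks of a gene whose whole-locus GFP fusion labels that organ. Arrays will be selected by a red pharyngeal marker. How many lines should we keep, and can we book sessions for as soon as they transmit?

Your calendar rests on an expression pattern obtained with more DNA than you intend to inject. When a locus is trimmed to its flanks, any regulatory elements in its introns go too, and the remainder may no longer work in the same cells. Your fusion kept those sequences, your sensor lacks them, and the red marker says nothing about the difference. You could reach the booked week with plenty of transmitting lines and no spermatheca bright enough to measure.

In C. elegans, the glb-12 flanks need that gene's own introns for somatic gonad expression, probably for enhancers within them. Synthetic introns can't replace them, but co-injected intron fragments can supply them. For your gene and species, both the problem and the fix are only possibilities, so schedule a pilot first.

Amplify all the native introns as short PCR products and purify them. Inject the sensor at 50 ng/µL, with and without each fragment at 2–6 ng/µL. Keep several lines per mix, and compare the spermathecae of at least ten animals from each mix with the whole-locus fusion. If the flanks suffice, drop the fragments. Book the age series once a mix works, using the fraction of clearly expressing animals to decide how many to raise.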